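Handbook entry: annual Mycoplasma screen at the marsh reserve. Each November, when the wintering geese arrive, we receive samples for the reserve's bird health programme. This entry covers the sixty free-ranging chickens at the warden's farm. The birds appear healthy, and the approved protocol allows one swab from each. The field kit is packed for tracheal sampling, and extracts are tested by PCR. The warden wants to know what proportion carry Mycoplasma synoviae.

Airway swabs miss most carriers when the birds are healthy wild geese, whose mycoplasmas live mainly in the cloaca and reproductive tract. Those birds need a cloacal swab. The warden's birds are chickens, in which M. synoviae inhabits the airways, so use the kit as packed.

1. Have a trained handler gently swab each bird's trachea with a sterile synthetic swab. The organism is most readily detected there, and switching to the cloaca would lose most positives.
2. Put each swab in its own labelled tube of PCR-compatible medium, so that every result can be traced to one bird.
3. Keep the tubes cool and freeze them that day at −20 °C or below to limit DNA degradation.
4. Run the M. synoviae PCR with positive, negative and internal amplification controls. These reveal failed reagents, contamination and inhibition, respectively.
5. Report positives divided by birds tested, naming the host and swab site, because detection depends on both. Describe positives as DNA detections, since PCR alone does not establish disease.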